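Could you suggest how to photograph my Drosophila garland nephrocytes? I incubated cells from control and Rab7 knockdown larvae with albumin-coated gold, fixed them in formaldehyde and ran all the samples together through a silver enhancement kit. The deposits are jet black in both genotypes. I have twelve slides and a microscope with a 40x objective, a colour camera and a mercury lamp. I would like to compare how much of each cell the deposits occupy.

Most people would start with ordinary brightfield photographs, and that is right here. Extra preparation matters when larvae have been fed silver nitrate and their inclusions remain yellowish. Those need an equal, brief ultraviolet exposure to turn them brown before imaging. Your enhancement kit has already deposited black metallic silver, so UV has little to add. Set the illumination and camera exposure on a control, keep them fixed for all twelve slides, and photograph several focal planes per cell. Merge the planes and measure the covered area using one threshold throughout.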